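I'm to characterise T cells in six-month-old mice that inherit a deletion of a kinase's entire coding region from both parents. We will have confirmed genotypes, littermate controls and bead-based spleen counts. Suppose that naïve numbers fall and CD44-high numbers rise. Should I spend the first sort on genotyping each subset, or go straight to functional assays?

A shrinking denominator could inflate a percentage, but the beads give me absolute numbers. Still, one pool would be growing while another empties, which can mean that a few unmodified cells are replacing disadvantaged neighbours.

In a CD4-Cre knockout I would suspect that first. Cells missed by Cre can refill the CD44-high compartment and pass for mutant memory cells, so I would genotype naïve and CD44-high subsets of both lineages.

But that takeover needs some cells with an intact gene. These mice have had none since fertilisation, so whatever expands is mutant. I'll go straight to functional assays, comparing matched subsets with those of littermates, and keep both altered differentiation and homeostatic expansion of mutants as possible explanations.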